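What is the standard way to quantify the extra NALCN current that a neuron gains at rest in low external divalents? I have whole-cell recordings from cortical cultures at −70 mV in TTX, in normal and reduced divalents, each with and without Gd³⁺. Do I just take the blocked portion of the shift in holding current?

Measure that blocked shift at −100 mV, then multiply by 0.7 for −70 mV, assuming reversal at 0 mV. Nearer rest, low divalents may recruit an opposing outward current that Gd³⁺ also blocks, concealing NALCN.

That current is poorly characterized, so collect steps from −100 to −50 mV. A strongly negative reversal flags it, and the blocked shift divided by voltage should flatten near −100 mV before you scale.

The result is approximate and could still be low, because scaling assumes constant conductance, whereas hyperpolarization can reduce NALCN conductance in cell lines.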